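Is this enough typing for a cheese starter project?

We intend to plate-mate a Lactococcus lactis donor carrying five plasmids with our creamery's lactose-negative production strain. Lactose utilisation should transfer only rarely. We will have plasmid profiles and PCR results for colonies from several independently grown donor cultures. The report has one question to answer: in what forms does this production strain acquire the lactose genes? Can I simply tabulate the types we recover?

Yes, that table will answer your question.

Rare transfer from a donor with many plasmids does call for care when the aim is to describe the donor's routes in general. The main product can change with the recipient, as it does for one Salmonella donor with IncA/C and IncX1 plasmids. Findings vary among laboratories, so anyone with that broader aim should check by sharing independent donor cultures among several strains.

Your report, however, asks only what the production strain acquires. If that strain favours one kind of product, for whatever reason, the preference is part of what you are measuring. Colonies from another recipient would tell you about a strain you aren't asking about.

Pick colonies from across your matings, and keep the donor culture recorded beside each profile, since colonies from one mating may be siblings. Name the production strain and mating conditions in the table heading, and describe the counts as products recovered under those conditions. Go ahead with your one recipient.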